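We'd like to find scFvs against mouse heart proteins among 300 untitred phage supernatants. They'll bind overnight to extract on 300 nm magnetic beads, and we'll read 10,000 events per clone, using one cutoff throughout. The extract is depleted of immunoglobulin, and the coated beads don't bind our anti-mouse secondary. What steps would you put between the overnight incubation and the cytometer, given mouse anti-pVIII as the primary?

An anti-mouse secondary on mouse material would normally raise eyebrows, but yours leaves the beads unstained.

The harder demand is that one cutoff must suit samples of unknown strength. Stronger samples leave more nonspecific residue, and if that residue is fully labelled, they cross the line without any specific binding. For you, washing before the primary risks promoting clones whose only merit is making plenty of phage.

I would postpone the wash. Add anti-pVIII at 1 µg/mL to the beads in their supernatant, shake for an hour at room temperature, then spin, wash once in PBS and apply secondary at about 4 µg/mL. This can give a lower background that barely follows titre, probably because suspended phage capture surplus antibody and leave with it. Binders can still be found, though weak ones might be dimmed.

Support for this comes from a single system, so check both orders on phage lacking scFv at 10^8, 10^9 and 10^10/mL, and keep the steadier one. Repeat that check if you ever raise the primary concentration, since extra antibody could cancel the benefit.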